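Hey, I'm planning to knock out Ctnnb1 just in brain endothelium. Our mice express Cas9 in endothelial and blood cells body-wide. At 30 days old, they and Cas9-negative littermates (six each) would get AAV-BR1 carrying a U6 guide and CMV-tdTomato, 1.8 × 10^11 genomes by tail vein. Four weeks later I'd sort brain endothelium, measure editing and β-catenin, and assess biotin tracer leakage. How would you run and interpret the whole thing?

If this experiment misled you despite clean controls, the first place I'd look is outside the brain. Cas9 is present throughout the endothelium and U6 is active almost everywhere, so specificity rests on the capsid, which Cas9-negative littermates cannot test. However, AAV-BR1 strongly favours CNS endothelium, and your dose is in its usual range. Some lung transduction is plausible, and retinal and spinal vessels may be edited too. To explain a leaky brain, peripheral editing would have to cause substantial systemic illness, which is much less likely than a direct effect of losing β-catenin in brain vessels. Sequencing lung and liver endothelium and blood cells from the same mice would document the selectivity.

The other concern is that mosaic editing could hide a real effect. Some cells will miss the virus, and others will retain an intact or functional in-frame allele. That will dilute bulk measurements, but barrier maintenance needs continuing β-catenin signalling locally, so knockout patches should still leak visibly after four weeks.

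I'd go ahead as planned with a validated guide, avoiding exon 3, where in-frame deletions can stabilise β-catenin. Give intravenous sulfo-NHS-biotin, allow a fixed circulation time, and perfuse with buffer. Fix one hemisphere and sort CD31-positive, CD45-negative cells from the other, separating them by tdTomato for amplicon sequencing and β-catenin measurement. Stain sections for biotin, CD31, claudin-5 and PLVAP, excluding the naturally leaky choroid plexus and circumventricular organs. Expect substantial but incomplete editing, reduced β-catenin, and patchy leakage around transduced vessels, with tight vessels in the littermates and little peripheral editing. I would read that as a mosaic, CNS-selective knockout showing that endothelial β-catenin is needed to maintain the barrier.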